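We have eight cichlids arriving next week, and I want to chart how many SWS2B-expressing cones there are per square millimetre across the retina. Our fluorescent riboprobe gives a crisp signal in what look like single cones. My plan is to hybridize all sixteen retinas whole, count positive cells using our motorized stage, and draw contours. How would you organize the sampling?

Keep one eye from each fish out of the hybridization. The procedure seems to dislodge photoreceptors, which can lower densities and shift peaks even when the surviving cells label crisply. Extra sampling cannot recover them.

Mark orientation on both eyes. Use the probed retina to learn which cells express SWS2B, checking fluorescence against brightfield in intact patches from all regions. If virtually all single cones are positive and double cones are negative, single-cone density is your answer.

Get that density from the other retina, fixed and mounted photoreceptor side up. Run an optical fractionator over roughly 200 systematic random sites, with finer sampling near peaks and a target coefficient of error under 0.1. Divide each count by frame area in mm², then apply Gaussian smoothing matched to your grid spacing. Tally double-cone pairs separately, expecting about two per single cone in a square mosaic.

The shortfall is not well characterized across species, so check labelled density against morphological density in each region. If SWS2B turns out to occupy only some single cones, map the label in several fish and report those densities as probable underestimates.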